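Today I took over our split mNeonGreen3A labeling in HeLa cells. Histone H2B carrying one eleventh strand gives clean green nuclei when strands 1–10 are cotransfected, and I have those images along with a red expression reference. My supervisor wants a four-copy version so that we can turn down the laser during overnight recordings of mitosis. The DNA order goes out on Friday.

Four unaltered copies would barely outshine one, probably because the repeats associate with each other, though that cause is only modeled. I will therefore delete the dispensable aspartate and two methionines from the end of each repeat, leaving positions 1–13 and the glycine-serine spacers. Friday's order will cover one or two added terminal aspartates, with and without tyrosine at position 12. Since lone tags can conceal the fault, I will compare complete arrays against the native array, with partner in excess, and choose by median green-to-red ratio. Some edits may not help.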